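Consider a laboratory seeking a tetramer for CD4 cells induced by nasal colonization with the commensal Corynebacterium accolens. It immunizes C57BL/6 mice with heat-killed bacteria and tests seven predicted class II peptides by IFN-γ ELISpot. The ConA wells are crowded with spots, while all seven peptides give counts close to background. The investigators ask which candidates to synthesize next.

The telling detail is that the mice were primed with whole bacteria. Such priming probably distributes the response over many epitopes, and can leave even a good tetramer candidate undetectable. The seven peptides should therefore be retested with the antigens exchanged: peptide goes into the mouse to expand rare cells, and bacteria go into the well to test processing.

Each group receives 100 µg of one peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. On day 12, wells are seeded with 500,000 CD4 cells and 300,000 irradiated naive splenocytes. Peptide (25 µg/mL) and titrated killed bacteria are tested separately, beside medium, irrelevant-peptide and ConA controls. IFN-γ spots are developed after about 46 hours.

A candidate qualifies when both responses, minus background, exceed those of adjuvant-only mice. Peptide recall alone is insufficient. Because this screen rests on limited evidence and uses cultured bacteria, each resulting tetramer must still detect more CD44-high CD4 cells after nasal colonization than after sham treatment, with minimal CD8 staining.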